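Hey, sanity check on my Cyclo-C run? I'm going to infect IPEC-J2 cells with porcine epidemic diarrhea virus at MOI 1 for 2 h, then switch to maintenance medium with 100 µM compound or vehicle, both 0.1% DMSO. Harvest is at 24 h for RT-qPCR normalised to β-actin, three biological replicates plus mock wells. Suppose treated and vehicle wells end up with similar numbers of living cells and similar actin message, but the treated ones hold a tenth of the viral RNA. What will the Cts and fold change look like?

I'll start with the RNA going in. Both arms get the same inoculum before any compound, and some virions will stay stuck to cells after the medium change. That leftover RNA sets a floor which could compress a difference, but it should be small beside 24 hours of productive replication, and the tenfold gap you describe already includes it.

Next the cells copy that RNA, and I wonder whether a day at 100 µM could simply damage them enough to make less virus. To explain a 90% drop, I'd expect substantial cell loss or a broad shutdown of the host. Similar living cell numbers and actin message argue against both, and DMSO is matched. Subtler host effects could be part of how the compound works, but they wouldn't alter the arithmetic.

At harvest, some viral RNA stays behind in the medium as released virions or detached cells, so a monolayer extract reports cell-associated RNA. That includes genomes and, depending on the primers, subgenomic messages, so it isn't an infectious titre. From there, viral and actin RNA go through extraction and reverse transcription together. Shared losses cancel on normalisation, and free compound should largely wash away during purification.

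Finally, near-perfect PCR doubles the product each cycle, so a tenth of the template costs log2(10), or about 3.3 cycles.

I therefore expect similar actin Cts and a viral Ct about 3.3 cycles higher in treated wells. With made-up starting values, vehicle might give viral 18.0 and actin 17.0, while treated gives 21.3 and 17.0. Using infected vehicle wells as the calibrator, ΔΔCt is about +3.3 and the fold change is about 0.1, a 90% reduction in viral RNA. Mock wells should show normal actin and no viral Ct, or only very late background.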